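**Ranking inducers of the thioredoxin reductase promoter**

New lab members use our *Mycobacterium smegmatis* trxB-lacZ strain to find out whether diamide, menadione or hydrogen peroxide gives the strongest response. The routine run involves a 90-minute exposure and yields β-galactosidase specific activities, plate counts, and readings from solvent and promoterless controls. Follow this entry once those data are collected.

1. Rank the agents by trxB quantitative RT-PCR against a stable reference. Oxidants can suppress LacZ activity unevenly, which our routine controls miss.
2. Incubate untreated LacZ extract with each dose or solvent for 90 minutes to expose direct inactivation. Leave out reductants until assaying, because they quench oxidants.
3. Treat an unregulated fusion identically, and measure activity and lacZ mRNA. Activity dropping relative to message reveals interference inside cells.
4. Trust enzyme ratios only where both checks show no loss beyond replicate variation, since other doses can understate induction.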